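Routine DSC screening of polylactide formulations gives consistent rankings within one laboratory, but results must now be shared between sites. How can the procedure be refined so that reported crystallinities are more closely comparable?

Agree on one calculation and one shared reference material first, since integration choices often cause more disagreement than instruments do.

1. Fix the baseline and integration limits, subtract all crystallisation exotherms from melting, and divide by PLA mass fraction and one stated reference, such as 93 J/g.
2. Use dried, flat 5 mg specimens in matching pans under nitrogen.
3. Heat to 200 °C, hold three minutes, cool to 0 °C and reheat, all at 10 °C/min. Report both heats separately, as only the first reflects processing.
4. Calibrate with indium, then run shared amorphous and annealed PLA in triplicate to set acceptance limits.

Before exchanging samples, have every site analyse the same raw files, which separates analyst differences from measurement differences. If offsets persist, analyse centrally and report against the shared controls.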